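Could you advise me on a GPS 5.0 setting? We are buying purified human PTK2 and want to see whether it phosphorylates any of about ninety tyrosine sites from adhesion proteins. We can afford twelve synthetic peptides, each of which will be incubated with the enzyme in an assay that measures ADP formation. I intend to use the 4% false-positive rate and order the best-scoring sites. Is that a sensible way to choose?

Yes, use 4%. That setting causes trouble when the aim is to distinguish among human tyrosine kinases, as in an enrichment analysis, because their GPS 5.0 substrate sets are more similar at 4% than at 15%. Such comparisons need both cutoffs. You have already chosen your enzyme and only need promising sites to offer it. For that purpose the strict setting does what you want, which is to let fewer false positives onto a short and costly list.

Run the full protein sequences through GPS, take the PTK2 predictions for your ninety sites, and retain those that pass at 4%. Sort them by score. There is no need to repeat the selection at 15%, which would only add lower-scoring sites.

Passing the cutoff does not make a site exclusive to PTK2, but a site that is also predicted for another kinase is still a perfectly good one to test with your purified enzyme. Leave such sites in, and order up to twelve from the top of the list.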